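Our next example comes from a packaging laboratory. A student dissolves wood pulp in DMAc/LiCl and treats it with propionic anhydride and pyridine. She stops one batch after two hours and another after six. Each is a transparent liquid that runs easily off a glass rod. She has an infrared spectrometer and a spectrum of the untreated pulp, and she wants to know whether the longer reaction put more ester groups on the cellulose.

Most of you would precipitate the product, wash it and measure its carbonyl band, and here you would be right.

When would that mislead you? Suppose she had polymerized a methacrylate with a divinyl crosslinker in this solvent. Even a runny mixture could then carry gel particles rich in ester groups. Cellulose would regenerate around them, and no wash would dissolve them, so she would need to remove them before adding water.

But look at her reagents. Propionic anhydride acylates hydroxyl groups, and it cannot build a polymer network. Her leftovers are all small, soluble molecules.

So she precipitates each batch in excess water, washes thoroughly and vacuum-dries to constant mass. Washing matters most, because residual propionic acid also absorbs in the carbonyl region. She then divides the ester intensity near 1740 cm⁻¹ by the glycosidic intensity near 897 cm⁻¹, and confirms that another wash leaves the ratio unchanged. A higher ratio indicates more esterification, although a numerical degree of substitution requires calibration.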